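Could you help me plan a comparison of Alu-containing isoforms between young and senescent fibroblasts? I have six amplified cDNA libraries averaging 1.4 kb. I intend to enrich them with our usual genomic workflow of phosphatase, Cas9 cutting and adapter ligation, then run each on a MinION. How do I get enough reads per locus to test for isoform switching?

Amplified cDNA is crowded with 3′ hydroxyls that survive phosphatase. They apparently capture adapters, which then tie up over half your pores and starve your isoform counts.

Before dephosphorylating, block 2 µg with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of transferase buffer (37 °C, two hours). Inactivate (75 °C, 20 minutes) and bead-purify. After cutting, digest Cas9 with thermolabile protease, then heat-inactivate before tailing.

Evidence covers only abundant repeats on R9.4.1, so pilot one library, confirm that adapter occupancy nearly disappears, and budget depth from that.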